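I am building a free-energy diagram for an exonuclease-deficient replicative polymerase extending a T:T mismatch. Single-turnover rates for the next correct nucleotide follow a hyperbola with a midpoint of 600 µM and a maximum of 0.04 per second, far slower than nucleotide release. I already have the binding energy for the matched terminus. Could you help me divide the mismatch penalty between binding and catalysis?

Converting 600 µM into a binding energy could blame too much on binding. Even with slow chemistry, the midpoint can exceed the net Kd severalfold to roughly tenfold, possibly because a second, weakly bound nucleotide speeds incorporation. Tenfold means about 1.4 kcal/mol. The evidence is narrow, so check your enzyme. Titrate a fingers-labelled version on a dideoxy primer, compare stopped-flow binding on dideoxy and normal primers, and fit everything together with your product curves. Then calculate the binding penalty as RT ln(Kd,mismatch/Kd,match), using net constants for normal primers.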